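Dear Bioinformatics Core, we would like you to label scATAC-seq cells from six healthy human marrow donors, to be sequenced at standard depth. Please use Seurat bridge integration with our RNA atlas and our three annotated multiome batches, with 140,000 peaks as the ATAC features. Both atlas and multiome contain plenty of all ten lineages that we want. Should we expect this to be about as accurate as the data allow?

A lineage missing from the bridge would be the usual concern, but all ten of yours are well represented.

We are less comfortable with describing each cell by a very long list of features, of which it will register only a small fraction. A zero then often means that something was missed, and chance detection can blur real differences between groups. Coarser features built from several measurements can be more dependable.

In your request, the peaks make up that list. We would expect recognisable lineages, but with avoidable misassignments, which you might blame on the atlas or take for intermediate states. In healthy marrow, gene activity scores tend to give lower error, even with Seurat's method, which was designed for peaks. The reduction in sparsity probably outweighs the loss of distal enhancers. Support is limited and strongest for broad types, so we can't promise a particular margin.

We propose counting fragments over each gene body plus 2 kb upstream, defined and normalized identically in the multiome and your six samples. The multiome will remain the bridge. We will compute its ATAC reduction from gene activity and project your cells into it.

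Before delivery, we will match the atlas and multiome labels to common categories and rotate the bridge among your three batches, predicting the other two from ATAC alone. We will score both inputs by balanced error, the average of the per-lineage error rates, and use gene activity unless peaks do better.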